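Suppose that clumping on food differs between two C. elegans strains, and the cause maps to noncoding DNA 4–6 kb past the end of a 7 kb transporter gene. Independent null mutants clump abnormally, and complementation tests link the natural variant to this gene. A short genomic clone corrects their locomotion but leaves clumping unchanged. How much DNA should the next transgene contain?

Let R be the set of sequences required for normal clumping behavior through this gene. A cross can detect only those members of R that differ functionally between the parents. Rescue requires all of R.

The map thus suggests that the downstream flank should reach at least 6 kb. It gives no upper limit, and it says nothing about the upstream flank. Corrected locomotion shows that the short clone makes working protein, which points to inadequate expression for the other behavior.

It follows that both flanks should start long. Choosing 30 kb each, from a working range of 25–40 kb, gives 30 + 7 + 30 = 67 kb. That exceeds one fosmid, but two 37 kb inserts overlapping by 7 kb can recombine in an array to supply it.

Inject the pair at about 10 ng/µL each with a marker, alongside single-fosmid, short-clone and marker-only controls. Test at least three lines per mixture three times each. Should only the pair rescue, verify that rescue needs an intact transporter, then cut back each end. The working range rests on one locus, and your gene may need less.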